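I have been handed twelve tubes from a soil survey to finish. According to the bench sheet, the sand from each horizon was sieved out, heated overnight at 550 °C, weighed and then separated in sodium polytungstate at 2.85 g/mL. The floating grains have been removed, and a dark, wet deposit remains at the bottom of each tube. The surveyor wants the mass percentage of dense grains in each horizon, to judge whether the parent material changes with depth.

My first thought is whether I can safely rinse these. I would avoid it with a heavy fraction destined for a carbon and nitrogen budget, because washing sodium-saturated soil releases organic matter that then goes out with the water. In that job I would dry the pellet with its salt and allow for the salt through the mass.

But this sand spent a night at 550 °C. Its organic matter was burnt off before it ever touched the liquid, so there is none to mobilise. What I need is the weight of the grains themselves, and any dried polytungstate would inflate it.

I will wash as normal, then. I will resuspend each deposit in deionised water, let the grains settle fully and draw off the liquid, repeating until its conductivity is close to that of the fresh water. The washings can go into the polytungstate recycling bottle. After drying to constant mass, I will report 100 × clean dense-grain mass / starting ignited sand mass for each horizon, and note the heating step alongside the figures.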